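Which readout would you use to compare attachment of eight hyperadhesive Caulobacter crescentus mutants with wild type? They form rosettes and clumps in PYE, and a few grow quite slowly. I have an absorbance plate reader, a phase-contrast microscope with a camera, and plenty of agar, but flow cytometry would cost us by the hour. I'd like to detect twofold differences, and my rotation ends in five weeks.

I'd use crystal violet staining in 96-well plates, with a short attachment period so the slow growers aren't penalized. It should resolve twofold differences, and it doesn't require separating the rosettes, which would confound both colony counts and flow cytometry.

Grow the strains in PYE at 30°C to mid-log phase, starting the slow ones earlier. Adjust to an OD600 of about 0.3, put 150 microliters in each of six polystyrene wells per strain, and let the cells attach for an hour. Rinse gently, stain with 0.1% crystal violet for 15 minutes, and rinse three more times. Dissolve the dye in 200 microliters of 30% acetic acid and read at 570 to 595 nm. Include wild type and medium blanks on every plate, plus a holdfast-deficient strain if you have one, and compare ratios to wild type across three or four separate days.

The weak point is matching inocula, because clumps make OD unreliable. Pipette each culture thoroughly just before measuring and dispensing, and check the worst clumpers against total protein if you can. Look at the culture tubes too, since a heavy ring means the stickiest cells have stayed behind.

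Spend the first week on a pilot with wild type, your stickiest mutant and your slowest, trying 30, 60 and 120 minutes. Choose a time when wild type is clearly above background and the mutants haven't plateaued. If the signal is too faint, use 24-well plates. An overnight assay also gives more signal, but mixes attachment with growth.

Use the microscope to confirm the interesting mutants, or as your main readout if staining stays noisy. Let cells attach to coverslips, rinse, photograph ten preselected positions, and measure the area covered in Fiji. This shows whether extra staining reflects more attachment events or just bigger rosettes. With plates in weeks two and three and imaging in week four, you'll have a week spare.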